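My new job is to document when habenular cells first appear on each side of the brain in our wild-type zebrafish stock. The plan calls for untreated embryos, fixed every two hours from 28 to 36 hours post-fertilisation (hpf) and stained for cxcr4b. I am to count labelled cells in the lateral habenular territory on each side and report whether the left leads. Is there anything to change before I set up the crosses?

The 28 hpf sample makes me pause, because that stage misleads when someone uses it to decide whether a mutant or treated embryo will develop habenulae. Two cxcr4b patches already flank the midline, even in smoothened mutants, and they can be taken as evidence that all is well.

But my embryos are untreated wild types, and my question is about onset. I am making no judgement about a defect. At 28 hpf, recognisably habenular signal is absent or confined to a few left-sided cells, which is exactly the beginning I need to capture. Starting at 36 hpf would miss it.

I will stage each collection carefully, use the usual single-probe stain, and mount the heads dorsal side up with left and right recorded. Counting in the lateral territory, as planned, means keeping the bilateral patches by the midline out of my totals. A well-stained early embryo with no habenular cells goes down as a valid zero.

The design suits the question, so I will set up the crosses and begin fixing at 28 hpf.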